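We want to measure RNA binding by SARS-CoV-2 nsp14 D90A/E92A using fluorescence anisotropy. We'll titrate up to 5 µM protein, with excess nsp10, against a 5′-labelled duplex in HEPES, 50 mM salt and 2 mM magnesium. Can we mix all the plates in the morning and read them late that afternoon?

Your timetable relies on a mutation to keep a substrate intact for hours. Even feeble catalysis can consume a ligand when enzyme is plentiful and the wait is long. Here, trimming could lower anisotropy in the wells with most protein, making binding look weaker.

Whether this mutant is fully inactive is unsettled. It can show slow, delayed, nsp10-dependent cleavage in a 2-aminopurine assay, yet none by FRET or on gels, even at micromolar levels on the latter. Nobody knows why, so test it before booking the reader.

Incubate your duplex for the whole intended wait with buffer, each separately purified subunit, and both together, at your highest concentrations. Examine the RNA on a denaturing gel. Comparable cutting by one subunit suggests contaminating RNase, while cutting only by the pair suggests residual activity or wild-type carryover. Batch the plates if you detect no loss. Otherwise, stagger them within an interval over which the RNA stays intact.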